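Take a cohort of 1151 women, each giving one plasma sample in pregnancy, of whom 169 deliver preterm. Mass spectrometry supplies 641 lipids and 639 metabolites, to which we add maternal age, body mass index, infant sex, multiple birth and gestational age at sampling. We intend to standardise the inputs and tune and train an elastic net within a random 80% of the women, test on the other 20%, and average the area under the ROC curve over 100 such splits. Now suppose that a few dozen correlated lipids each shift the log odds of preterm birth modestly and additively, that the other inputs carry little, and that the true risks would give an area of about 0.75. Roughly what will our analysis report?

I'll follow the signal, starting with true risks that give an area of 0.75. That corresponds to a separation of about 0.95 standard deviations between preterm and term women. The effects are additive in log odds and the relevant lipids are measured, so a logistic elastic net has the right form to capture them.

Each split passes about 921 women, including 135 cases, into training. Could the signal get lost among 1,285 inputs? A standardised group difference has a standard error of about 0.09, so the largest chance differences will be around 0.3. If the lipids were independent, each would differ by only about 0.15 and most would be buried. Because they are correlated, each also carries its neighbours' signal, plausibly giving differences of 0.4–0.7. The model should find that shared direction, and choosing one lipid over its neighbour costs little. Some signal is still left behind through imperfect weights and a few admitted noise variables. If the fitted score correlates about 0.8–0.9 with the true one, the area becomes roughly 0.70–0.73.

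Could anything leak in and inflate it? Each woman contributes one sample, and scaling and tuning stay within the training set, so I see no route for that.

The score then meets about 230 test women, including 34 cases, giving an area that wobbles by roughly 0.04–0.05 between splits. Averaging 100 splits removes most of that wobble, but it reuses the same women, leaving cohort-level uncertainty of around 0.02–0.03.

I expect the analysis to report roughly 0.70, plausibly 0.67–0.73 depending on how tightly the lipids correlate, with individual splits running from about 0.6 to 0.8. That is a fair estimate of what a model trained on this many women can achieve, modestly below the 0.75 ceiling.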